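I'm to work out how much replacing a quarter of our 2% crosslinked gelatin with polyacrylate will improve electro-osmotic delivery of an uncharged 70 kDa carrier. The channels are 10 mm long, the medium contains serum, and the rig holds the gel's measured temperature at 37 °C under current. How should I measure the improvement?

Joule heating is the obvious worry, but the gel temperature is already controlled. What I haven't settled is which molecule will report the motion. Inside a mesh, a marker needn't keep pace with the liquid, and two meshes can sort markers by size in different ways.

If I grab a small dextran, it may slip through plain gelatin that would hold back our carrier, probably by sieving. I would then credit the polyacrylate with too little.

In fact, going from 3 to 70 kDa can cut mobility by half in gelatin while adding half in the blend, enough to put my answer out threefold. Labs disagree about this, so I need to see for myself.

I'll run neutral 3, 10 and 70 kDa dextrans through both gels in the serum medium, three channels apiece. I'll get each field from current times measured resistance over length, and divide the on-minus-off front velocity by it. Each size gets its own ratio, and the one at 70 kDa is the improvement I'll report.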